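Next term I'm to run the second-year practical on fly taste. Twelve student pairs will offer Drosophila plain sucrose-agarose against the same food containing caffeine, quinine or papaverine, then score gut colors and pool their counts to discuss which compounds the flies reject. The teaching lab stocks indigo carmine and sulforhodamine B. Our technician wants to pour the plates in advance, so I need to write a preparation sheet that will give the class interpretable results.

One instruction won't cover all three compounds. I'd normally have half the class use the opposite colors, but papaverine food appears to make indigo carmine less visible over time. If the blue became undetectable, those students would mark papaverine eaters as unfed and mixed feeders as sucrose-only. The class would overrate papaverine as a deterrent, and pooling both halves would merely halve the mistake.

Someone is bound to ask why the color goes. I'll say that papaverine is one possible cause, and that heat, light or oxidation while the food is made and stored are others. I don't need to settle that to write the sheet, since students can't score blue they can't see.

1. All foods will contain 200 mM sucrose and 0.75% agarose. Red means 0.5 mg/mL sulforhodamine B, and blue means 0.25 mg/mL indigo carmine.
2. Papaverine hydrochloride, at 2 mM, goes only into red food, always opposite blue plain sucrose.
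3. Caffeine and quinine get both color arrangements in equal numbers, as long as both dyes stay visible.
4. Every bench also gets red sucrose against blue sucrose to estimate dye preference. The papaverine score includes that preference, so students must consult this control before comparing compounds.
5. Before term, I'll photograph droplets of one blue batch with and without 2 mM papaverine, first fresh and then after the technician's storage period plus the assay. If the papaverine drops are paler, our food is affected.
6. On the day, flies feed for two hours in a dark incubator at 25°C. Students then freeze them, dissect the abdomens and count the colors.
7. Each pair calculates plain-only minus bitter-only flies, over all fed flies.

The sheet will ask for six kinds of plate: two for caffeine, two for quinine, one for red papaverine and one for the dyes alone.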